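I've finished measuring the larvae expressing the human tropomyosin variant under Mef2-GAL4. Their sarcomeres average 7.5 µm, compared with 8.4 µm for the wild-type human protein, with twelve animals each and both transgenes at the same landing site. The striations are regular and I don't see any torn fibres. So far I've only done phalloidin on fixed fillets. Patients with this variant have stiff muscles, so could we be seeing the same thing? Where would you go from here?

Possibly. An 11% shortening with intact striations fits hypercontraction, but the sarcomeres could also have been built shorter, or contracted more during dissection. Smaller larvae can also have shorter sarcomeres. That doesn't always hold, so plot sarcomere against fibre length within each genotype.

I'd next compare both genotypes, size-matched and scored blind in the same muscle, after ten minutes in calcium-free saline with about 5 mM EGTA before fixation. Weigh the larvae and analyse with and without matching fibre lengths, since hypercontraction can itself shorten fibres. If EGTA closes the gap, that suggests calcium-dependent contraction. If it persists, try permeabilised fillets in ATP-containing relaxing solution, with and without a myosin inhibitor, since some variants stay active without calcium. Confirm that the inhibitor stops contraction, as blebbistatin works poorly on some fly myosins. A remaining gap would send me to measure thin and thick filament lengths.

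Meanwhile, film crawling and check by western that expression is comparable. Calling it stiffness will ultimately need a passive force measurement during stretch.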